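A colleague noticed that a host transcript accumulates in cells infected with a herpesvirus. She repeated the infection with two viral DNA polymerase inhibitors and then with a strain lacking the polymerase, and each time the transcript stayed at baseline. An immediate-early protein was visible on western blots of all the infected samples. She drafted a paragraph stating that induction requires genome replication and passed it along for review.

Written now, that paragraph could credit replication with something that only needs plentiful viral expression. All three treatments reduce the supply of templates, so all can sharply lower total viral RNA. Their agreement does not separate the explanations, and one marker protein cannot establish equal expression. The review asked for five things.

First, and most important, add an existing mutant that fails to replicate for another reason while transcribing abundantly. For HSV-1, an ICP4 mutant serves because it overproduces immediate-early RNA. Run it with mock, wild type and the polymerase blocks. Include a strain without immediate-early expression to test entry alone, and single ICP0, ICP22 and ICP27 mutants to test those regulators.

Second, measure genome amplification, viral gene classes and the host transcript throughout. If the transcript is a tRNA, score precursors separately, since stable mature forms change less.

Third, quantify total viral RNA, including in the drug-treated samples. Add spike-ins to equal amounts of total RNA before ribosomal depletion, confirm steady rRNA, and calculate (viral reads / spike-in reads) × 1,000,000. Unequal host shutoff makes library size a misleading denominator.

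Fourth, tabulate what each infection completes. A single nonreplicating inducer shows that replication is not strictly required, whatever the three blocks did. Verify it by genome qPCR and a second assay of the transcript. If none induces, dependence is plausible but remains confounded unless some reach the viral RNA levels of inducing infections.

Fifth, list viral transcripts that are higher in every inducer than in the polymerase-null infection, and compare existing deletion mutants with their parents. Nonsense mutants would leave the RNA in place. If no candidate is needed and induction follows total viral RNA, amount becomes the working hypothesis. That evidence is only correlational and leaves room for redundant products, a mutant-specific route, or a contribution from replication in normal infection.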